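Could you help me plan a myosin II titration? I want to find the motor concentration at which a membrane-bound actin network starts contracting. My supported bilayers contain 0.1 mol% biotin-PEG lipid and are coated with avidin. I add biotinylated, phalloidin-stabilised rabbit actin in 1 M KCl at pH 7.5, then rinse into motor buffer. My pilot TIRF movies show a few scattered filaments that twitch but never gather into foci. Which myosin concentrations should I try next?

Movies like these arise when too few filaments attach to form a connected network, so a titration now would give a misleading threshold. Your loading buffer is the likely cause. Positively charged avidin draws negatively charged actin close enough for biotin to bind, and 1 M KCl screens that attraction.

1. Make fresh chambers and load at 50 mM KCl. This change matters most.
2. Add 10–100 nM actin with a cut tip and wait about ten minutes. Repeat until coverage stops rising, usually after two to five additions.
3. Rinse with five to ten chamber volumes of loading buffer.
4. Prepare a parallel chamber with biotin-blocked avidin, because charge alone may hold filaments. If it retains many, change to neutravidin.
5. Confirm that filaments remain as stationary lines in motor buffer.

Then run a twofold myosin dilution series around your pilot concentration, including a chamber without motors. Match the starting actin density across chambers. The salt advice comes from mostly qualitative imaging, so check that coverage has improved before spending any myosin.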